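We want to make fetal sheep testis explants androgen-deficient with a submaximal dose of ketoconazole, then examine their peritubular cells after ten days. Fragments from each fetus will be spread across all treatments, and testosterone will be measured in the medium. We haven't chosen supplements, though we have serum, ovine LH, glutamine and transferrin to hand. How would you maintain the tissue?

Most people would worry first about variation between fetuses, but your design makes each its own control.

The choice to watch is whether to stimulate a pathway that you are only partly shutting down. The remaining activity, worked harder, may replace what the drug removes. LH could do that for your Leydig cells, and normal peritubular cells would then be misread as not needing androgen.

In human fetal testis, hCG, which acts on the LH receptor, can mask suppression by 1 µM ketoconazole, probably for this reason. It is best kept out of that base medium and used as a separate stimulation arm. Even the human findings are mixed, so in sheep this is a possibility to test.

Begin with serum-supplemented medium lacking both LH and hCG. Pilot vehicle and ketoconazole, each with and without LH, changing the medium every 48 hours and pooling it per fragment. Compare percentage suppression within each fetus. If unstimulated controls give measurable testosterone and the drug lowers it, confine LH to a separate arm. If the tissue turns out to require LH, include it only where clear suppression remains.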